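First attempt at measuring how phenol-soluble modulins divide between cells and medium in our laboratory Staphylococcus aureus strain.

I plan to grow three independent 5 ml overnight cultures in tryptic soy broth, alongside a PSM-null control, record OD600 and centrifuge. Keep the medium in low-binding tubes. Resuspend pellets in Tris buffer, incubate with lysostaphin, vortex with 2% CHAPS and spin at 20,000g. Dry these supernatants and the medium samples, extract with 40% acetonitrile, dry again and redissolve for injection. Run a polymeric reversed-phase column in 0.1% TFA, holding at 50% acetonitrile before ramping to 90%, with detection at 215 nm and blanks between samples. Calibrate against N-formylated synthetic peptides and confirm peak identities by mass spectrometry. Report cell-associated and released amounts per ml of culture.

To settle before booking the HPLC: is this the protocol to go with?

The comparison depends on peptides in the pellet and the medium surviving two quite different journeys. A released modulin is separated from the cells and dried. A cell-associated modulin first sits in mild Tris buffer while lysostaphin breaks open a concentrated mass of stationary-phase bacteria. During that incubation it meets liberated intracellular peptidases, along with any aureolysin and other secreted proteases carried over with the pellet. These short peptides are vulnerable substrates, and nothing in the buffer stops digestion. CHAPS arrives afterwards and is too mild to inactivate proteases reliably.

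Surviving peptides then face another possible loss. They are strongly amphipathic, bind membranes and can form aggregates. CHAPS should release some, but whatever remains with the debris is discarded at 20,000g. Both losses would fall mainly on the cell fraction, making the strain appear to release a greater share than it does. The planned controls would not expose this, because the null strain has no modulins to lose, clean standards bypass extraction, and mass spectrometry of the expected peaks identifies only what survived.

Other concerns are less persuasive. Broth components and CHAPS could interfere at 215 nm, but the 50% acetonitrile hold should clear much of that material before the very hydrophobic modulins elute, and the null samples will show what remains. Blanks address carryover, low-binding tubes limit adsorption, and mass spectrometry distinguishes formylated peptides from deformylated or oxidized forms.

There is a substantial risk of underestimating the cell-associated pool, although its size is uncertain, so two changes are advisable before booking. First, replace the lysostaphin and CHAPS steps with immediate disruption of chilled pellets in 6 M guanidine hydrochloride, promptly denaturing the medium too and desalting both by reversed-phase extraction before drying. Second, spike synthetic modulins into null pellets and null medium at harvest and carry them through the whole procedure, reporting the division only for peptides that are recovered adequately from both.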